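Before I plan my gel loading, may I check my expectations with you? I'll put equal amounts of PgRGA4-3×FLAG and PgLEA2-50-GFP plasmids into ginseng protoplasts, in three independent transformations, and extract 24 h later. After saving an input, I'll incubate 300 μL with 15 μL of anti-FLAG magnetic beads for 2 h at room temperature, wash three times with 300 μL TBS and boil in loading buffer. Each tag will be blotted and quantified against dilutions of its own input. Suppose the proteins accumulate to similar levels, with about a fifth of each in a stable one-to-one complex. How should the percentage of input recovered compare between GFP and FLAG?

Each blot responds to the amount of its tag in the lane. Reading each eluate against dilutions of its own input cancels differences in antibody affinity and transfer, so the percentages are comparable. If the beads recover a given fraction of PgRGA4, free and complexed alike, they recover that same fraction of the complex, which holds only a fifth of the GFP fusion. Limited bead capacity would lower both recoveries together, and a stable complex should largely survive three washes.

GFP signal could also come from the fusion sticking directly to the beads, which would give a band even with no interaction. However, washed magnetic beads typically retain roughly under 1% of a soluble protein, against 10% specific recovery if half the bait is captured. Sticking would matter only with poor capture or marked aggregation, and a transformation lacking the FLAG bait would measure it.

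Boiling also releases antibody chains near 50 and 25 kDa, and a small LEA protein fused to GFP could run near the heavy chain. This matters only if the secondary antibody recognizes the bead antibody, and the same bait-free lane would reveal it.

The percentage of input recovered should therefore be about five times lower for GFP than for FLAG: for example, 10% against 50%, or 4% against 20%. Loading about five times more eluate for the GFP blot, or extending its input dilutions about fivefold lower, should keep both within their standards.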